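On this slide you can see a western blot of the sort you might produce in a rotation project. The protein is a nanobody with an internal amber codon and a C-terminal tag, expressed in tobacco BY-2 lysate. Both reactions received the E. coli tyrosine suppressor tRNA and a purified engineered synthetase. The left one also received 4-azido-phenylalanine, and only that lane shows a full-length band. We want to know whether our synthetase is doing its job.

A band like this forms when a charged suppressor tRNA carries the ribosome past the stop codon and on to the tag. The ribosome never asks who did the charging. And in this lysate, tobacco enzymes seem able to put the azide on that tRNA themselves. You could therefore add dead synthetase and still see these two lanes.

So what would you load next? Above all, you need a reaction with azide and tRNA but no added synthetase. Call its band H, and call the complete reaction C. Keep the azide-free lane, and add a template-free blank and an amber-free nanobody, R. Image within the linear range, subtract the blank, and compute (C − H)/R. That is what adding enzyme bought you. Only a repeatable increase earns it any credit. If both bands are nearly as strong as R, reduce the azide and titrate enzyme upward from zero.

Would mass spectrometry settle it? No, because either route installs the same residue. Remember, too, that the host explanation rests on limited fluorescence evidence, so let your own lane tell you how large the effect is.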